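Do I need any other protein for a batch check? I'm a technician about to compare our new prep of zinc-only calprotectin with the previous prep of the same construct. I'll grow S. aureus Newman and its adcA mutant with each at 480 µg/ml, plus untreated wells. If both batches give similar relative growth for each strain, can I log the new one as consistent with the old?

Yes, those two preps are enough. Wild-type protein becomes necessary when someone wants to say what AdcA does against native calprotectin, because in the usual Newman assay the mutant has a defect with the zinc-only variant and none detectable with wild type. You are comparing one variant with itself for consistency, so that problem doesn't arise.

Run both batches on the same plate, divide each strain's optical density by its untreated value, and compare batches using your normal acceptance criteria. If they agree, release the new batch, labeled as zinc-only calprotectin.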